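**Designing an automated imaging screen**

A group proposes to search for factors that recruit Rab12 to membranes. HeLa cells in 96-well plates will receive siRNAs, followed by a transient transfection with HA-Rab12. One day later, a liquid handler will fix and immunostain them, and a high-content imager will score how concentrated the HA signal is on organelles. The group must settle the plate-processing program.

A screen for lost membrane staining needs visible membrane staining in its controls. Direct fixation leaves overexpressed HA-Rab12 spread across HeLa cells, giving the software little contrast to score. Detergent extraction ahead of fixation leaves a Golgi pattern.

Program two gentle washes with 110 mM potassium acetate and 2 mM magnesium acetate in 20 mM HEPES, pH 7.2. With the plate on ice, dispense 40 µg/mL digitonin in this buffer and allow every well 5 minutes. Flush with fresh buffer, then deliver the fixative.

Because the picture varies from one laboratory to another, begin with a trial plate containing a Golgi counterstain, directly fixed wells, untransfected wells and soluble GFP wells.

For a confirmed hit, a report could safely say that knockdown "reduced extraction-resistant HA-Rab12 at the Golgi." Writing that it "blocked Golgi recruitment in living cells" would go too far: exposure of an existing pool is the favored explanation for the pattern, but extraction might promote Golgi binding or remove Rab12 from other sites.

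Start the screen once the trial plate shows GFP gone and HA coinciding with the marker, and reserve live imaging for the hits.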